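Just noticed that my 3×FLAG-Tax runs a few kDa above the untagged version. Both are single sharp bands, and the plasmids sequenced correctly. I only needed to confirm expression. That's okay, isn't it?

Yes, that's expected. The 3×FLAG tag adds about 3 kDa, a little more with a linker, and its acidic residues can slow migration further. Untagged Tax runs at about 40 kDa, so a tagged band around 43 to 46 kDa is just right.

With single sharp bands and correct sequences, you've confirmed expression. Note the tag in the figure legend and carry on.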